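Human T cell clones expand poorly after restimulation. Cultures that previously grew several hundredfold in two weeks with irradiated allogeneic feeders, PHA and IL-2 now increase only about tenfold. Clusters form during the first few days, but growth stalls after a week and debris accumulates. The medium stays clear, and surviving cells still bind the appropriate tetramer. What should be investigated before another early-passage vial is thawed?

Test for mycoplasma first, since it fits stalled growth and debris in clear medium and would endanger the next vial. Run PCR on supernatant from cultures unfed for two or three days, including any feeder B cell line. If positive, discard affected cultures and opened media, treating only irreplaceable clones in quarantine.

Next, suspect the IL-2 or serum, especially if a lot changed. Early clusters followed by collapse suggest failing growth support, although PHA also agglutinates cells without activating them. Check the IL-2 units and storage, and replenish it every two or three days at your established dose, commonly 50 to 300 IU/ml. Split at around one to two million cells per ml.

Then review the feeders and PHA, including viability, irradiation dose and whether the PHA preparation changed. Fresh PBMC pooled from three donors are a good reference. Dying feeders normally produce debris, so count viable tetramer-positive cells.

To separate these causes, restimulate one clone in small wells with current reagents, all fresh reagents, and single substitutions. Check CD25 on day three and count on days seven, ten and fourteen.

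If clean cultures fail with reagents that expand healthy donor T cells, repeated restimulation has probably aged the clones, which tetramer staining won't reveal. Thaw then, leave at least two weeks between stimulations, and bank the first expansion.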